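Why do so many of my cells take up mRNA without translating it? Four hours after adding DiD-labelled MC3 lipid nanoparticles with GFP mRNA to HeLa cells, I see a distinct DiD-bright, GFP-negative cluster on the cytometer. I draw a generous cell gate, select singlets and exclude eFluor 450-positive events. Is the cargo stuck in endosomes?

Such clusters can appear when nanoparticles damage cells, leaving them with low forward scatter, nearly normal uptake and almost no expression. Your dye may miss about half of these, though evidence for that is limited to one staining condition in HeLa. Back-gate the cluster onto forward versus side scatter beside untreated cells. Then stain an unfixed aliquot with propidium iodide and Annexin V in calcium-containing buffer, which should flag essentially all the damaged cells. Report low-scatter, stain-positive cells as damaged, and consider endosomal trapping only for stain-negative cells in the main population.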